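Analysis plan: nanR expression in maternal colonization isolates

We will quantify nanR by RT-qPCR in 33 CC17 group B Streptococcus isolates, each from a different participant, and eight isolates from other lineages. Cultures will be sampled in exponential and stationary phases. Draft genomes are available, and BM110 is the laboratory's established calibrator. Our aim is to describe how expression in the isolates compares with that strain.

The primary comparison will be by carriage of SagCOH1II, because lineage alone conceals the relevant difference. This restriction-modification system, present in approximately 91% of CC17, hinders transformation and increases nanR transcription by methylation. BM110 owes its tractability to lacking it and has deletion-mutant expression. We therefore predict that about 30 CC17 isolates will exceed BM110 in both phases, while noncarriers of any lineage will resemble it.

1. We will classify all strains, including the calibrator, by intact coding sequences and by protection from an enzyme blocked by this methylation.
2. We will verify the recognition site immediately upstream of nanR.
3. Pilot dilution series from one carrier and one noncarrier will determine template input, allowing log2(F) cycles for an F-fold difference at full efficiency.
4. Every run will contain both controls. Within each phase, we will compare normalized expression between carriers and noncarriers, using one mean per isolate.

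The causal evidence comes from a single genetic background. We will therefore plot noncarriers individually and pursue other explanations if they separate from BM110.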